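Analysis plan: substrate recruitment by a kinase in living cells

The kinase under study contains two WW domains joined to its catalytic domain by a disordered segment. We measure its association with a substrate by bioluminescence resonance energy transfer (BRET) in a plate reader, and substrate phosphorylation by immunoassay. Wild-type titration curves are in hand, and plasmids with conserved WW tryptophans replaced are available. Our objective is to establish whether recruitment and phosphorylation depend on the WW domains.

BRET arises when a luciferase on one partner comes close to an acceptor on the other, so anything that impairs the kinase's ability to dock can lower it. That includes interference from a damaged WW domain that the kinase never needed. The tryptophan mutants will therefore be secondary.

The primary comparison will be wild type against a construct lacking both WW folds, cut at their predicted edges. The disordered segment will remain complete, because removing it could destroy a separate contact and falsely implicate the domains. The luciferase will stay at the catalytic end throughout.

We will compare titrations at similar donor expression, including a noninteracting acceptor control. Phosphorylation will be analysed separately against kinase-dead and empty-vector backgrounds.

If the deletion retains both activities, we will report the domains as dispensable under these conditions, even if the mutants fail. Reduced activity will trigger alternative boundaries and a folding check. Reduced BRET will also require co-precipitation, since shortening a protein can alter tag geometry.

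This precaution rests on limited, mostly qualitative evidence, so we will run both designs side by side.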